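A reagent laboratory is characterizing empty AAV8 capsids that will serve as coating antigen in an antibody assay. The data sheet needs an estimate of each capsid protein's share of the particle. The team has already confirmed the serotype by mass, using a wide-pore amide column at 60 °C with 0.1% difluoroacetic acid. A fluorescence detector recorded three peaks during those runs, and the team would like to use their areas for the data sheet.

Begin with what each detector sees. A mass spectrometer distinguishes proteins that emerge together, so a hot column suits identification. Fluorescence adds their light together, so quantification depends on separating them in time.

For an isolated protein, area is approximately Aᵢ = k nᵢWᵢ, where n is copies, W is tryptophan count and k is a shared constant. Since the copies total 60, eliminating k gives nᵢ = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ).

This assumes that each integration window contains one protein. In amide-HILIC, retention comes from partitioning into a water-rich layer, which is considered exothermic and therefore weakens with heat. With AAV2 at 60 °C, enough VP1 can enter VP2's window to roughly halve their ratio and swap their ranking, despite three reproducible peaks. AAV2 should therefore be run near 25 °C. That guidance has a slim basis and may not carry over to AAV8, which leads to this procedure.

1. Begin at 25 °C, leaving time for late peaks. With a 2.1 × 150 mm column at 0.1 mL/min, load at 85% acetonitrile and try a 21-minute gradient from 64.5% to 58.5%, keeping the same acid.
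2. Confirm by mass the expected order of VP3, VP1 and VP2. Integrate any minor peak between the first two separately, as it probably holds modified VP3.
3. Repeat at 45 and 60 °C, and select the temperature by VP1/VP2 resolution, checking recovery and carryover. This is the decisive step. Misassignment conserves signal, so its signature is two areas moving oppositely with an almost fixed total.
4. Apply the formula to the best trace, using AAV8's own tryptophan counts.
5. Compare with deconvoluted intact mass data, adding extracted ion areas across each protein's proteoforms and scaling to 60. These ratios can also drift with temperature, so label all values as estimates.
6. If the pair stays unresolved and no independent check is usable, print one combined VP1 and VP2 figure.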